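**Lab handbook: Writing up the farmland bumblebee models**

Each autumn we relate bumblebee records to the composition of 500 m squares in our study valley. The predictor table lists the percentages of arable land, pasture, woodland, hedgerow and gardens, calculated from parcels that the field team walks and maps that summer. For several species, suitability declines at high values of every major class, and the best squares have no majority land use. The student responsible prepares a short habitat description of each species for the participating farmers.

A rushed write-up could mistake map disagreement for mixed habitat if its predictors were consensus scores from several classified maps. That case calls for checking whether suitable squares have low maximum scores. Our percentages come from walked parcels, so proceed normally.

1. Read the values as actual cover, because the team surveyed those areas directly.
2. Compare composition in occupied and available squares, because association is relative to what the valley offers.
3. Report an association with mixed farmland where the model supports it, because squares without a dominant class really are mixed.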